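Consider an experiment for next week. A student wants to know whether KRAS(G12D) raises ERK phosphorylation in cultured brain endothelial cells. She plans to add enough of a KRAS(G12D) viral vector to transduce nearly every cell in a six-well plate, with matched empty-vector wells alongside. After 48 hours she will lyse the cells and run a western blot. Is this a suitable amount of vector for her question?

It is, and I want you to see why. There is a setting in which dosing this oncogene for coverage ruins the experiment. When you inject newborn mice to obtain a few brain malformations in adults, the amount of vector sets both the lesion burden and the death rate. In five-day-old Cdh5-CreERT2 pups given tamoxifen and the Cre-dependent AAV-PHP.V1 vector, even 1×10⁹ genome copies produces dozens of lesions and shortens life. There you would start at 3×10⁷.

Now look at what our student will collect: a lysate, from a dish, after two days. She has no lesions to count and no animal to keep alive. Her blot averages over the whole well, so each untransduced cell dilutes the signal. If she reached one cell in a hundred, a strong response in those cells could disappear into the background. She needs expression throughout the culture.

So she proceeds in the normal way. First, she seeds equal numbers of cells, with separate wells for checking transduction. Second, she calculates the vector volume as cell number times the multiplicity that gives near-complete transduction in these cells, divided by the titre. Third, she gives the control wells the same amount of empty vector. She keeps the medium and its changes identical, since serum and growth factors affect ERK too.

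At 48 hours, she checks that the monolayers are healthy and confirms expression in the spare wells. She lyses on ice with protease and phosphatase inhibitors, loads equal protein, and probes for mutant KRAS, phosphorylated ERK and total ERK. Finally, she compares the ratio of phosphorylated to total ERK between conditions, repeating the experiment with independent cultures.

She should keep her planned dose and transduce as nearly all the cells as she can.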